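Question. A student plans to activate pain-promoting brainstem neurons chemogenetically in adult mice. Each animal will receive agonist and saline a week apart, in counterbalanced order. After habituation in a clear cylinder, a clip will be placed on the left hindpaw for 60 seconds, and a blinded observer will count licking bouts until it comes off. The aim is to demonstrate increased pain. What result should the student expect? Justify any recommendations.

Model answer. Repeated testing might alter the response, but counterbalancing keeps a simple order effect from being mistaken for a drug effect.

The prediction depends on an unstated assumption, that the frequency of one act tracks the strength of the whole reaction. This can fail whenever acts compete for limited time or for the same body part. Escalation then changes what the animal does, and the act typical of a moderate reaction may dwindle.

A pinched mouse can lick its paw or shake it, and intense responding favors shaking. The student may therefore find fewer licking bouts after the agonist, even though pain has increased, and wrongly conclude that the neurons suppress pain. Competition is the probable explanation for this reversal, although it hasn't been tested directly, and the reversal isn't established across circuits.

Since licking can fall with either more pain or less, the student should name three main outcomes in advance: shaking time during the pinch, licking during the pinch, and licking after it. Filming should cover a baseline after dosing, the 60 seconds with the clip, and about five minutes following removal. The start and end of every episode should be marked, giving both seconds and bouts. With this design, the expected signs of increased pain are longer shaking under the clip and minutes of licking afterward, compared with rapid settling after saline.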